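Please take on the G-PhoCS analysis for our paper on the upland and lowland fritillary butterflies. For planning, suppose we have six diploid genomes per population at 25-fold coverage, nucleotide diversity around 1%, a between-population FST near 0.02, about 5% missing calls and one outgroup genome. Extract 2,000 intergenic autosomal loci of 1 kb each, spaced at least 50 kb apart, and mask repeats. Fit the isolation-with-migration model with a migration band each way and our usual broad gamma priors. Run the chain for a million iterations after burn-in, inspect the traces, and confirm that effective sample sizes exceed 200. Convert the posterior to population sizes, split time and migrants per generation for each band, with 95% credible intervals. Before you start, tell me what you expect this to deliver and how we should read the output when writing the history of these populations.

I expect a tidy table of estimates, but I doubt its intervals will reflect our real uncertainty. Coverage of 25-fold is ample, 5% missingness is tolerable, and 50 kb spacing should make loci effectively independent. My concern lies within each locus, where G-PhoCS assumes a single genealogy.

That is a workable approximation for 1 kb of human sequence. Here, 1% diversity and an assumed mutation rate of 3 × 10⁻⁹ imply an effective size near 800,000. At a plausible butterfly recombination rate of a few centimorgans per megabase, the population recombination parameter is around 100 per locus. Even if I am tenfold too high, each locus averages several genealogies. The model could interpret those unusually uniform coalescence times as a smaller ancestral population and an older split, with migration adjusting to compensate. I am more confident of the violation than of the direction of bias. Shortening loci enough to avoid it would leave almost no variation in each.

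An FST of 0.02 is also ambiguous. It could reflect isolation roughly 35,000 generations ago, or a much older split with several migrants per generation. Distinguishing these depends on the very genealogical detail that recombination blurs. Even without recombination, what would record the direction of movement if several migrants arrived each generation? Lineages would cross between habitats repeatedly before coalescing, so mostly uphill, mostly downhill and equal exchange could leave very similar genealogies. A chain might settle on one of those explanations and show good traces and narrow intervals, while another seed settled elsewhere. Diagnostics within one run cannot exclude that risk, and it applies to the smaller band as much as the larger.

I will therefore fit the model with three independent seeds and report each run's migrants per generation separately, without pooling runs that disagree. I will also fit replicate simulations of one-way and symmetric migration, matched to our sampling, diversity and FST and including realistic recombination. Unless the chains agree and the simulations recover the true histories, we should write that the populations are weakly differentiated, consistent with high gene flow or recent separation, and give no source population, precise migration rate or firm split date.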